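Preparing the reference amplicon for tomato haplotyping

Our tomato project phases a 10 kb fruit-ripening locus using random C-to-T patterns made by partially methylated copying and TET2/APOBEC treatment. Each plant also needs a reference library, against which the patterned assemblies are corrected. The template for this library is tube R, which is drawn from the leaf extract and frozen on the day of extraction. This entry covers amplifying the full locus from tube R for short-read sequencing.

A 10 kb template that has been through TET2 and APOBEC can amplify poorly unless the PCR also contains 5-methyl-dCTP. Tube R is set aside before any copying or conversion, so it holds native genomic DNA and takes a routine long-range PCR.

1. Check the DNA's integrity on a gel, because only molecules spanning both primer sites can serve as full-length templates.
2. Use the usual long-range polymerase and the four ordinary dNTPs at the supplier's concentrations. The template has not been deaminated, so it calls for neither methylated nucleotide nor uracil tolerance.
3. Add primers matching the native sequence, since the binding sites are unchanged. Include a water blank to reveal contamination.
4. Follow the manufacturer's program for 10 kb, keeping the cycle number low to limit errors and chimeras.
5. Confirm a single band of the expected size, because side products waste reads.
6. Purify, fragment and index the amplicon separately from the patterned material, so that its reads can be identified and used to restore the original bases.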